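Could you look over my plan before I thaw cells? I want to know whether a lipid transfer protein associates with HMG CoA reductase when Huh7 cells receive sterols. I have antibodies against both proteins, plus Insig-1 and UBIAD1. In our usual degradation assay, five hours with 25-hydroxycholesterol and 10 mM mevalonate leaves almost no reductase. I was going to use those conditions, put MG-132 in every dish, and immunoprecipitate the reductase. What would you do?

I would preserve the reductase by harvesting early and leave MG-132 out of the main comparison. The drug can give you more reductase and more associated Insig-1 while reducing bound UBIAD1. Your candidate could likewise fade on a blot that looks excellent. Dosing every dish does not solve this, since the sterol response itself may be suppressed.

1. Deplete sterols for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Add vehicle or 1 µg/ml 25-hydroxycholesterol in that medium for 45 minutes at 37°C, with no proteasome inhibitor. Confirm this timing for Huh7 in a drug-free pilot series, probing for bait and partners. Binding can persist while reductase falls, so tolerate some loss.
3. Leave out your extra mevalonate, and add no geranylgeraniol. Plentiful isoprenoids send UBIAD1 to the Golgi.
4. Lyse cold in 1% digitonin with protease inhibitors and immunoprecipitate reductase. Run control IgG on sterol-treated lysate. If the bait band is weak, start with more cells.
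5. If material allows, add vehicle and sterol arms pretreated for one hour with 10 µM MG-132, since certain partners benefit. If you can manage just two arms, neither should get it.
6. Blot for all four proteins. Calculate (partner signal − background)/precipitated reductase signal, and confirm that sterol raises both Insig-1 and UBIAD1 in the uninhibited pair before interpreting your candidate.

The evidence behind this precaution is limited and unquantified, so I cannot predict whether your protein is affected. Rescued reductase might make enough isoprenoid to dislodge UBIAD1, but that remains a guess. The four arms let you check the drug's effect directly. Should you ever get a negative only from inhibited cells, describe it with that qualification until you have repeated it with and without the drug side by side.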